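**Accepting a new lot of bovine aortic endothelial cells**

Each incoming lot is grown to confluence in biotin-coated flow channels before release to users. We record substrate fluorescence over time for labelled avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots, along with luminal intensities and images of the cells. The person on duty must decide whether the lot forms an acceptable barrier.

Judge the junctions with the two proteins, and score the dots separately. Size orders permeability only within a shared pathway. These dots appear to pass through cells, so a sound monolayer may give a dot value roughly fourfold above that of much smaller avidin.

1. Calculate P = (dI/dt)(V/A)/I₀, using captured signal I, luminal signal I₀ from the same segment, and channel volume-to-wall-area ratio V/A. Capture is cumulative, so the slope measures flux.
2. Overlay deposits on cell borders and nuclei, because rates alone cannot identify pathways. Lines and corner spots indicate junctions, while diffuse signal suggests passage through cells.
3. Compare protein values with those of accepted lots, because these probes report junctional sieving. Never reject cells for high dot flux alone.
4. Label dot permeability "apparent" until cell removal or a biotin-free channel confirms capture, because dots held in cytoplasm look similar.

The evidence for this behaviour covers one cell type and one dot formulation, so confirm the pattern in bovine cells and whenever we change dot supplier.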